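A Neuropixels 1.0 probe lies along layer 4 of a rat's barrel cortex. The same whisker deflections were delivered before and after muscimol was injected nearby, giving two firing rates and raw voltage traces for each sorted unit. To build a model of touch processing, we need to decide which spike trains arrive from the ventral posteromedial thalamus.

Write each unit's rate as after = k × before. Inhibited local somata give k near 0.02. Distant somata would suggest k = 1, yet thalamic axons can fall to about 0.2. The usable contrast is therefore continued firing against nearly silent neighbors.

Incomplete inhibition also raises k, so additionally require a second peak in the averaged waveform, lasting over 1 ms across more than 10 channels. Axonal spikes originate in thalamus, so confirm that silencing it abolishes them.

These approximations describe mouse vision, and laboratories disagree, so check k in your confirmed rat axons.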